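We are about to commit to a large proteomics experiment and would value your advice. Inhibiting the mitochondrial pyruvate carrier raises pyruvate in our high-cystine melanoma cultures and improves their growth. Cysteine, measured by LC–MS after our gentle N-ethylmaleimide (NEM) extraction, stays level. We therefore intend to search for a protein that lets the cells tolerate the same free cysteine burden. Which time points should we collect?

Hold the proteomics until you know that the burden really is the same. Extra pyruvate can store cysteine as the adduct 2MTDC, which even gentle NEM treatment converts back into measurable cysteine.

Make NEM-free methanol extracts and compare 1DC and 3GC, using labelled standards and equal cell volumes. These permanent cysteine–triose phosphate products serve as relative indicators of the free pool. A drop in both alongside increased 2MTDC points to chemical sequestration, which needs no tolerance protein. Evidence for this inhibitor is lacking, so measure triose phosphates and conjugate export before accepting that explanation.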